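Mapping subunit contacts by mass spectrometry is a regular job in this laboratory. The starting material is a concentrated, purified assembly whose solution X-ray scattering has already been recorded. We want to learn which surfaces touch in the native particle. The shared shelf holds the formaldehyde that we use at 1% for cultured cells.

A hasty map made with 1% formaldehyde could describe damaged material, because ten minutes can clump isolated proteins and disorder their assemblies.

1. Link with freshly dissolved BS³, starting at 1 mM for half an hour without amine buffers. Overall shape generally survives 1-10 mM for up to an hour.
2. Where only formaldehyde will do, limit it to 0.1% and 20 minutes, after which changes appear.
3. Stop the reaction with Tris, then confirm that scattering matches the untreated curve, since even damaged samples yield plausible links.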